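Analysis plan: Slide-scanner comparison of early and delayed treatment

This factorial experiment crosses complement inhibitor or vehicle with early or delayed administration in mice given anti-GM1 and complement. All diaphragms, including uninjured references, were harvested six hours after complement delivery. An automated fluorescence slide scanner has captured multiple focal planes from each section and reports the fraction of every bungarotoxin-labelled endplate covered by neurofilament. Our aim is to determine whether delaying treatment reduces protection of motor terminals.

Coverage will be secondary, because shattered neurofilament can still cover an endplate at this time and register as preserved. Blinded readers will instead grade at least 100 bungarotoxin-selected endplates per mouse, across focal planes, as continuously branched, fragmented or empty. The factorial analysis will use each mouse's value of 100 × continuously branched / total graded. Fragmented terminals will count as injured whatever their area. Since supporting evidence is sparse, we will first check injured and reference slides to confirm that fragments persist and that the scanner resolves them.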